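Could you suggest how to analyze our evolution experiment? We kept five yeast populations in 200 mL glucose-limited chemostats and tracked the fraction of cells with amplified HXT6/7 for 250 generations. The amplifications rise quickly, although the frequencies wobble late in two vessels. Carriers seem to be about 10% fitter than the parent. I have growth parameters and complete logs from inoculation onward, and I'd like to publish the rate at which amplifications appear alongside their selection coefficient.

Your most important choice is to model the vessel explicitly. At a 10% advantage, Wright–Fisher typically returns convincing curves and the correct selection coefficient, but a rate some three- to fivefold too high, even at the right effective population size. Its rate compensates for mistimed dynamics, and its credible region won't warn you.

1. Simulate the parent, carriers and other beneficial mutants. Let each grow at rS/(S + k), with its own maximum rate r, glucose concentration S and half-saturation constant k. Track glucose inflow, outflow and consumption, and draw Poisson divisions, washouts and mutations. Use your logs to reproduce start-up and generation zero.

2. Train a spline-flow posterior estimator on 10,000–100,000 simulations from wide log-uniform priors, then repeat independently.

3. Fit populations individually, varying your assumptions about competitors. Trim the late wobbles if they spoil the initial sweep's fit.

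4. If you also want Wright–Fisher estimates, measure their bias on chemostat simulations with known rates and divide it out. The size of the bias is poorly established across setups.

Publish the chemostat rate, noting that it lacks confirmation by direct measurement.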